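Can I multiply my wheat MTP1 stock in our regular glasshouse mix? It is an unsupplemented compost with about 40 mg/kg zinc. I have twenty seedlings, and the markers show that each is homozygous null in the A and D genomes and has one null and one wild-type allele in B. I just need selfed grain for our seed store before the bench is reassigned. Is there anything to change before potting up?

The usual approach is to pot into compost and bag the ears, and its flaw is that it can yield nothing from wheat with no working MTP1. In those plants, the nodes let surplus zinc reach the flowers, sterilizing both sexes. Even halving soil zinc gives no selfed grain, so they need washed roots, sand and perlite, and feed with about 0.005 µM zinc.

Your seedlings, however, each have a wild-type B allele. One functional allele is enough to keep wheat fertile in compost, so go ahead with your regular mix. Pot them up, water and feed as normal, bag the ears before flowering, and harvest each plant into its own labelled packet.

Mark the packets as segregating at the B locus. Whoever sows them should genotype the seedlings early, both to keep more plants like yours and to identify any complete knockouts. Those can be much rarer than the expected quarter, so store at least thirty seeds for each knockout that anyone is likely to want.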